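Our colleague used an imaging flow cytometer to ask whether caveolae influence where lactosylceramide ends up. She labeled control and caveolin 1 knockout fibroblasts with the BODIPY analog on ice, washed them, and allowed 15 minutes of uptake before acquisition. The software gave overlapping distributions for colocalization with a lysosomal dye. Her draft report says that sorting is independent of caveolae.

Most people would first acquire more cells, but extra images cannot reveal a defect that has yet to develop. Caveolar traffic is slow, and missorting requires prolonged lipid excess. She should supply 5 µM albumin-complexed probe continuously for 3 hours at 37 °C, wash, and chase for 1 hour. She can then compare the fraction of each cell's signal in lysosomes, expecting more in knockouts. Her original protocol becomes the control that should match. Since laboratories disagree on this effect, she should test it in several clones before rewriting her conclusion.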